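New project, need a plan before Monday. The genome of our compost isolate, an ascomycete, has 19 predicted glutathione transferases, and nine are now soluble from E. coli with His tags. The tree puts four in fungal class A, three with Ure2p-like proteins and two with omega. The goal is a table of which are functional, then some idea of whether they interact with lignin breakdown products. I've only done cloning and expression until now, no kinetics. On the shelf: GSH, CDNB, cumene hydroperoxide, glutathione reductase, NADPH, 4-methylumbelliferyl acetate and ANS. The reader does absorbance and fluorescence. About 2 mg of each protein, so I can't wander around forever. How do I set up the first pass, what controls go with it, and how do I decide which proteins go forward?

Run all nine through three activity assays, then use ANS to look for binding. Class A and omega enzymes can be poor with CDNB, so no single negative means inactive.

1. Desalt away imidazole and DTT, measure concentrations and freeze aliquots. Use 200 µL wells at 25 °C, with 0.1 and 1 µM protein in duplicate. All three assays will take under 0.2 mg of each. Make GSH fresh and neutralise it.
2. Measure conjugation with 1 mM GSH and 1 mM CDNB in 100 mM phosphate, pH 6.5. Follow the rise at 340 nm for five minutes (9.6 per mM per cm).
3. Measure peroxidase activity at pH 7 with 1 mM GSH, 0.2 mM NADPH, 0.5 U/mL reductase and 1 mM cumene hydroperoxide. Follow the fall at 340 nm (6.22 per mM per cm).
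4. Measure esterase activity at pH 8 with 200 µM methylumbelliferyl acetate, near 355/460 nm, both with and without 1 mM GSH. Class A enzymes can cleave it slowly without GSH, and adding GSH speeds some but suppresses others, so use 2 µM protein and read for an hour. GSH alone cleaves this ester, so give each condition its own blank.
5. Include no-enzyme wells, no-GSH controls for steps 2 and 3, a positive control such as the GST tag from pGEX for CDNB, and an empty-vector mock purification, since trace host esterase can mimic slow cleavage. Start with substrate, subtract blank slopes, correct absorbance for path length and tabulate specific activities.
6. Call a protein active if its net rate exceeds three standard deviations of the blank, scales with protein and repeats another day. Either ester condition counts, provided product exceeds the enzyme concentration. Record the rest as "not detected".
7. Test 2 µM protein with 50 µM ANS, near 380/480 nm, against ANS alone.

Take forward three or four with strong activity or ANS enhancement, covering each class if possible. Keep class A enzymes that GSH suppresses too, since the ester probably occupies a ligand site overlapping the GSH site. Screen vanillin, syringaldehyde and ferulic acid at 0.1 and 1 mM by inhibition (GSH-free ester cleavage for class A) or ANS displacement. These absorb near UV light, so check for optical interference before believing a hit.

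I'd also order hydroxyethyl disulfide. Used at about 1 mM instead of peroxide in step 3, it detects the thioltransferase activity that omega enzymes often favour.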